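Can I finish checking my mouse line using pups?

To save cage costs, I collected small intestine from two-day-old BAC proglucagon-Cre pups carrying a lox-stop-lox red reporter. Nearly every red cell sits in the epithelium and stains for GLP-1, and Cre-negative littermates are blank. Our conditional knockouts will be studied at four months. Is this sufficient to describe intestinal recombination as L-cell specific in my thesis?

That claim would miss a whole population present in your experimental animals. This driver also labels hormone-negative mesenchymal cells in villus cores. They are essentially undetectable around birth, form clusters before weaning and are present in adults. They can apparently produce a knockout phenotype themselves, though the evidence extends only to tumour suppressor loss.

Repeat at four months with antibodies against GLP-1, vimentin and α-smooth muscle actin, as the last two each reveal some of these cells. Examine lamina propria in its own right, covering many villi and including proximal duodenum. Call a cell stromal when it lies beneath the epithelium, is elongated and lacks hormone, checking depth by confocal. Vimentin alone also picks up some L cells.

For every mouse and region, express red GLP-1 cells as a fraction of all GLP-1 cells (coverage) and of all red cells, stroma included (specificity). Add the fraction of villi with red cores.

If stroma is red, check target expression and deletion in separated fractions, and retrace in knockouts. Expression in both compartments calls for confirmation with an epithelium-restricted driver.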